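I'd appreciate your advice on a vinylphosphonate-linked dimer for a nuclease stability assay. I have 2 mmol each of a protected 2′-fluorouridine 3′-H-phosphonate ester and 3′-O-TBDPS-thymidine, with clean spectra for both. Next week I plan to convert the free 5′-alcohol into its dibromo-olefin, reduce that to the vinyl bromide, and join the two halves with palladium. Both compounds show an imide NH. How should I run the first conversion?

The standard approach is to oxidize and olefinate with the base unprotected, and its weakness is that it can largely fail on 2′-fluoro- and 2′-O-methyluridine. Their 5′-aldehydes may react with the uracil, which is a tentative explanation for the polar material they give. Those substrates call for N3 benzoylation beforehand.

In your dimer, however, thymidine supplies the aldehyde. The fluorouridine enters only at the coupling stage, so the standard approach is right.

Treat the thymidine alcohol with IBX (2.5 equivalents) in acetonitrile for two hours, using an 85 °C bath and a shield. Cool it well, filter, and dry the residue by coevaporation with anhydrous acetonitrile. Meanwhile, give CBr₄ (2 equivalents) and PPh₃ (4 equivalents) half an hour together in dichloromethane at 0 °C. Introduce the crude aldehyde dropwise and stir for two hours at ambient temperature. After aqueous washing, drop out the phosphine oxide with cold ether and run a hexane and ethyl acetate column. Confirm the vinyl doublet and two-bromine isotope pattern, then continue to your reduction.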